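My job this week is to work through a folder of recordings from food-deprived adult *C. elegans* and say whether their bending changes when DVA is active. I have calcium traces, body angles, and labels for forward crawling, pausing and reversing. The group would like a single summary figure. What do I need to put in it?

Total bending won't be enough. In forward crawling, these worms average more undulation and less turning around DVA peaks while the total looks flat, probably through cancellation. So I need eigenworms, the principal components of pooled wild-type postures. I'll center the angles, rebuild from the first two and replace the means for undulation, keeping the leftover as turning. Pauses and reversals must go, since DVA rises then too. My figure will have three panels: summed absolute angles for undulation, turning and the whole posture, averaged around identical peaks, with each worm counted once.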